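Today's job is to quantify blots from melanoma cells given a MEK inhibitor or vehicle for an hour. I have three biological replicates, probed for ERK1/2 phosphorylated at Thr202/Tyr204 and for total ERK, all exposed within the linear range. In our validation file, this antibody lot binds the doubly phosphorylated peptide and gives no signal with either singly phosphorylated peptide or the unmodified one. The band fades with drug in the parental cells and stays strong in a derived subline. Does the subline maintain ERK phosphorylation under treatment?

With two sites this close, a steady band can mislead if the antibody binds both the single and double forms, since a molecule can then lose a phosphate and still be counted. Our lot has been verified to see only the double form. Losing either phosphate removes the signal, so the band tracks the species I care about, and ordinary densitometry will do.

I will subtract local background, divide phospho-ERK by total ERK for every sample, and express each treated value relative to its matched vehicle. Then I will plot all three replicates for each line and compare the log fold changes between lines. The fading parental band shows that the drug was active.

If the numbers bear out what I see, I will write that the subline maintains doubly phosphorylated ERK at this dose and time. That leaves the mechanism open, and any claim about growth needs its own assay. The existing blots answer today's question, so I can get on with the figure.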